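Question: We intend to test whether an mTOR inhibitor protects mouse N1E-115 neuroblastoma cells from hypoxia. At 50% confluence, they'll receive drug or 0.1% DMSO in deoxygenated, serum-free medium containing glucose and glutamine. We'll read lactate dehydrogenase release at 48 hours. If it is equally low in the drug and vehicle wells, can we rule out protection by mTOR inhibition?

Best answer: Your background conditions may already do what the treatment is meant to do. When two interventions save energy by trimming the same expense, the first can balance the books and leave the second with no visible benefit.

Inhibiting mTOR slows protein synthesis, and so does withdrawing serum. Your vehicle cells might therefore already be living within the ATP that glycolysis provides. Low release in both groups could lead you to reject a drug that would rescue growing cells.

Going serum-free can remove most hypoxic injury in human neuroblastoma cells given glucose, and reduced translation is the probable cause. It is known from only one line, with mixed results from other labs, so check N1E-115 first. Cross hypoxia and normoxia with zero and 10% serum, sampling daily for three days and subtracting each medium's blank. If serum brings out the injury, test the inhibitor in full serum at a time of partial damage. Run 5 µg/mL cycloheximide beside it as the control expected to protect, and confirm that your dose actually lowers protein synthesis.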